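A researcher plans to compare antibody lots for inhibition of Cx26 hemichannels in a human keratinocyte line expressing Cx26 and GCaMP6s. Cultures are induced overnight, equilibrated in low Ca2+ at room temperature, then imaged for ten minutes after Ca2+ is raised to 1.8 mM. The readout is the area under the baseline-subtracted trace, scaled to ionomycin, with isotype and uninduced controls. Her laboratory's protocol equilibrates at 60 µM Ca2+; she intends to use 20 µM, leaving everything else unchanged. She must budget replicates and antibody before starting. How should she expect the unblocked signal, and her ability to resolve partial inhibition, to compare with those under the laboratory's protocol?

External calcium closes Cx26 hemichannels, so the textbook prediction is that 20 µM opens more of them, giving greater influx on readdition and a wider window for inhibition. How much is there to gain, though? Half inhibition lies roughly in the range of tenths of a millimolar, so 60 µM should already relieve much of the block. The final concentration is 1.8 mM either way, so the driving force barely changes.

Could the signal fall instead? The readout is a cytosolic response integrated over ten minutes, during which the restored calcium is closing the channels. It therefore depends on the state of the cells and on amplification of the initial entry, including ATP signalling and release from stores. These cells overexpress a large pore and sit with it open throughout equilibration. Lowering calcium further could increase the loss of ATP and other metabolites, drain stores, desensitise purinergic receptors and weaken adhesion. Any activation before imaging could also raise the baseline that gets subtracted. Scaling to ionomycin corrects for the amount of indicator but would not restore a lost response.

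Emptier stores might boost store-operated entry, and depleted ATP might slow calcium clearance, both enlarging the area. However, store-operated entry would largely add signal that the antibody cannot acutely block, and stressed cells tend to respond unevenly. Neither promises better resolution. Isotype and uninduced controls would help define the specific window without widening it.

With little extra opening available and several costs to the cells, I lean towards a response that peaks at intermediate calcium. I would expect a smaller unblocked signal at 20 µM and poorer resolution of partial inhibition. I am only moderately sure of the direction, but surer that she should not budget for savings. I would keep 60 µM for the lot comparison. If she needs 20 µM, she should first compare both conditions without antibody and budget from that variance, since halving the window at unchanged noise requires about four times the replicates and antibody.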